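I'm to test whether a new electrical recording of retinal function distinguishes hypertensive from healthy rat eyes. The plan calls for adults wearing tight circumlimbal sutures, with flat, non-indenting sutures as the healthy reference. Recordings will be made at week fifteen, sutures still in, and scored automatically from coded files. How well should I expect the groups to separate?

Scorer bias is the usual objection, but automatic scoring of coded files answers it. What bothers me is that "healthy" means a gentler dose of the same operation. If a partial dose has effects, the groups converge. Muscle researchers see this when mice missing one copy of a cilium gene serve as controls: they already heal poorly, so losing both copies seems less serious.

Flat sutures are my partial dose. They appear to tighten, often bringing sustained hypertension within three to five weeks even in mature eyes. I should expect extra overlap, and might reject a good test for correctly flagging damaged shams.

I'll tie the reference loops very loosely instead, retying any without visible gaps over the conjunctiva. Then I'll measure awake pressures every week at a fixed hour. My rule, written down before surgery, will be that an eye counts as normotensive only if at least 80% of its readings are under 20 mmHg.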